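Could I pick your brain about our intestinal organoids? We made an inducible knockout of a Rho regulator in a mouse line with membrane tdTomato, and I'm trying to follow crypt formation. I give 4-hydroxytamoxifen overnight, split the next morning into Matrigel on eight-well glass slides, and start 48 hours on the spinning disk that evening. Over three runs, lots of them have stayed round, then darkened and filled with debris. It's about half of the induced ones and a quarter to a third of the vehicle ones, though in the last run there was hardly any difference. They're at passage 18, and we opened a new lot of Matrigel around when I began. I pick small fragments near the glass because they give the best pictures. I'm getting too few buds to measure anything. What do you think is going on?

My best bet is imaging stress on freshly split fragments, since your vehicle organoids are dying too. The knockout may be harmful in itself or may just make them more sensitive to imaging, but you can't tell yet. In order, I'd suspect:

1. Light or stage conditions. Try 561 nm only, low power, 100 ms exposures and 3 µm steps every 20 minutes. Confirm 37°C, 5% CO2 and good humidity.
2. Fragile starting material. Small fragments often lack Paneth cells, and those touching glass have little matrix support. Choose medium ones slightly higher up, and start 24 to 36 hours after splitting.
3. The Matrigel. Compare it with a proven lot, keeping both at 70% or more, with fresh growth factors.
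4. Induction just before splitting. Let them recover first, then try 100 to 500 nM 4-hydroxytamoxifen for six hours, checking recombination.

To separate these, plate induced and vehicle fragments in both lots on two slides. Film some wells of one and leave the other in the incubator, then score similarly sized fragments at 48 hours. Death only in filmed wells means light, across the stage slide means environment, and in one lot means Matrigel. Only blame induction alone for the excess deaths that persist in the incubator, and repeat the comparison, since your runs vary.

If controls struggle everywhere, thaw an earlier passage. If induced organoids die more even without filming, use a Cre-only control to distinguish toxicity from phenotype. Meanwhile, daily snapshots to day four will give you budding counts.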